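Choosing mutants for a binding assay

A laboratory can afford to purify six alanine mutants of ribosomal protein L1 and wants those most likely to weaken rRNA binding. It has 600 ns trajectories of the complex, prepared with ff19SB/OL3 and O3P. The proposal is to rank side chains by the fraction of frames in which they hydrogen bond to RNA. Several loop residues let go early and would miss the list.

The shortlist is only as reliable as the simulated interface. Those residues may have detached because polarizable O3P, used with ff19SB/OL3, can disorder proteins within hundreds of nanoseconds. Long loops, termini and metal sites suffer first, so important binding residues could appear dispensable. Look for unraveling there, and for rising protein-only RMSD, before accepting the release as a newly sampled state.

Base the ranking on fresh fixed-charge simulations, with about four 500 ns replicas apiece for ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. Plot interface and RNA tertiary contacts against time before averaging, including in any extension. OPC itself can erode these contacts on the microsecond scale, although its effect on interfaces is only thinly documented.

Then calculate occupancy as bonded frames divided by total frames. Do so once with cutoffs of under 3.0 Å and over 135°, and again with under 3.5 Å and over 120°, comparing models under the same definition. Favor side chains that rank highly in both models. Where they disagree, let the assay decide, since a tighter simulated interface need not be more accurate.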